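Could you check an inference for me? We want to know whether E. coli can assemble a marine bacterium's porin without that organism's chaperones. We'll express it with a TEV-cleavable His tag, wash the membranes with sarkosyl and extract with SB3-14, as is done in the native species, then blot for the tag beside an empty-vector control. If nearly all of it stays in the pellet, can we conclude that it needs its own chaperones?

The obvious worry is mistaking a host porin for yours, but the tag and empty-vector lane cover that.

My concern is that you'd be judging the protein's state in the cell from its behaviour after a clean-up step. Such a step can itself change what will dissolve, so the result may describe the handling. Here the clean-up is the sarkosyl wash, and any error would run towards too little apparent folding. You could end up hunting a chaperone that isn't needed.

So no, that wouldn't follow. Sarkosyl can leave a porin made in E. coli insoluble in a detergent that extracts it from untreated membranes, even when the sequence works in the native species. The evidence is from one porin, and the cause is unknown.

Extract portions of total membranes with 1% SB3-14, with and without the wash, and blot equivalent amounts of every fraction. Purify whatever dissolves, and judge assembly by gel filtration and by unheated versus boiled gel samples. If you'll remove the tag first, include 5% Elugent and test cleavage in both, because SB3-14 can inactivate TEV protease.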